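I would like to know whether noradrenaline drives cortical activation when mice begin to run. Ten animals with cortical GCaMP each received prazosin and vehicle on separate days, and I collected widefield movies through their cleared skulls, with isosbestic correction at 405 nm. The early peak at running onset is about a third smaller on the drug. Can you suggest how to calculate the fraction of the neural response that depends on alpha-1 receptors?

Most people would first calculate 1 − (drug peak/vehicle peak). That assumes both peaks are neural. With the skull in place, however, blood absorption can give even GFP a rapid onset peak and a slow decline, and 405 nm correction can leave both behind. Prazosin acts on vessels too, so it could shrink the peak without changing calcium.

The essential experiment is to repeat both treatments in GFP-only mice with matching expression, surgery and imaging.

Process all four conditions alike, taking ΔF/F = (F − F0)/F0 from the pre-run baseline and selecting runs of similar speed. Check whether corrected GFP is flat, early and late, under each treatment. For each region's early window, calculate:

V = GCaMP(vehicle) − GFP(vehicle)

D = GCaMP(drug) − GFP(drug)

Estimate 1 − D/V only if V is clearly positive. Bootstrap mice, keeping their sessions paired, and then onsets. The fraction is approximate because the groups differ in brightness and background.

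Glass windows should greatly reduce the early artifact, though the late one persists. Confirm any drug effect electrophysiologically before attributing it to neurons.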